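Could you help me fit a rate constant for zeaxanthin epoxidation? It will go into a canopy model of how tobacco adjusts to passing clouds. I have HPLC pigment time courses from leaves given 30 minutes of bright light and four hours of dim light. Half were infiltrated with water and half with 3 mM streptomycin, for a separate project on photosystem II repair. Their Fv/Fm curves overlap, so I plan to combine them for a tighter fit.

Pooling groups with matching Fv/Fm is customary, but here it risks underestimating your constant. Streptomycin can slow epoxidation without changing Fv/Fm, even though the epoxidase is nuclear-encoded. The effect appears indirect, possibly following blocked repair.

Calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), from zeaxanthin, antheraxanthin and violaxanthin. Fit each group's decline separately, and give your canopy model only the water constant. Evidence for this modest effect is limited, so check your own curves for similar peaks followed by a slower fall with streptomycin.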